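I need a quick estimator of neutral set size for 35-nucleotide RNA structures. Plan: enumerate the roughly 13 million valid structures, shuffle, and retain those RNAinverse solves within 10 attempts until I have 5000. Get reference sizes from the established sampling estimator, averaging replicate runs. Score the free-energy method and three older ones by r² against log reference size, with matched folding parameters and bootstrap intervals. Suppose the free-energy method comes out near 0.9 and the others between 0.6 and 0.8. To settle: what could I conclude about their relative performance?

I picture one structure passing through this procedure. It is drawn at random, then RNAinverse gets ten tries to find a sequence that folds into it. With a large neutral set it will probably survive, whereas with a tiny or empty one it will probably be dropped. My 5000 therefore lean towards the more designable structures. Could that create the ranking? All four methods face the same survivors, and empty sets have no log size to predict anyway. Trimming the low end changes r², but reversing a gap of 0.1 to 0.3 would need many missed structures on which the older methods do distinctly better. I see no particular reason for that, so the filter mainly limits the scope.

The survivor then goes to the sampling estimator. Because the folding parameters match, it is judged under the same rules throughout. Its reference size is noisy, but averaged runs should leave errors that are small against a spread of many orders of magnitude, and that noise lowers everyone's r² without favouring a method.

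I also ask whether the free-energy method benefits unfairly from sharing the reference's energy model. That model defines the neutral set I want to estimate, so using it well is a legitimate advantage. The reference counts sequences by actually folding them, and does not reuse the quick method's approximation.

I could conclude that the free-energy method is the best of the four at tracking log neutral set size for 35-nucleotide structures that RNAinverse readily solves under these parameters. It leaves about 10% of the variance unexplained, against 20 to 40%. With 5000 structures, the paired bootstrap intervals on those differences should comfortably exclude zero. I would check slope and offset before quoting absolute sizes, since r² ignores both, and would leave other lengths and the hardest structures outside the claim.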